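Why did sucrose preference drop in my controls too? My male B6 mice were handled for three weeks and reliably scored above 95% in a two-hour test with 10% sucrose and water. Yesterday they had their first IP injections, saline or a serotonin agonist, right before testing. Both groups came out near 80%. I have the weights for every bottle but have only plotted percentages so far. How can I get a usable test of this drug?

Plot the water volumes. An unfamiliar injection, even saline, can make well-handled mice drink more water, lowering preference while sucrose intake hardly moves.

If that fits, inject vehicle immediately before sessions every day up to the retest, since alternate-day injections can leave the response intact. Judge readiness by water intake on injected days. Three straight sessions with water and preference back in their uninjected ranges is a reasonable, though unvalidated, target. Use those as your baseline, then retest alongside a saline group. Stable sucrose intake alone does not show habituation.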